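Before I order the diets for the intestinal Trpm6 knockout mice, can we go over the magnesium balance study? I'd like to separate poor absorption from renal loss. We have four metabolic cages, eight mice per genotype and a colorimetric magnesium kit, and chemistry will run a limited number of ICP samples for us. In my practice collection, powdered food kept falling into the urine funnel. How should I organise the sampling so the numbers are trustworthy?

Run four rounds with two mice per genotype, rotating cages. Allow three days of acclimatisation, then take three 24-hour collections, weighing mice and food daily, with serum at the end.

Feed the defined diet as a stiff paste or gel made with deionised water, correcting intake for moisture and spillage. Discard urine containing food, since crumbs leach magnesium. Clean spot samples for magnesium/creatinine make a good backup.

Use the kit for acidified urine and serum, checking spike recovery. Save ICP for digests of the diet and each mouse's pooled, dried faeces, plus a few urine cross-checks.

Intake minus faecal magnesium gives apparent absorption. Low absorption with low urinary magnesium points to the gut, whereas sustained urinary excretion despite low serum magnesium indicates renal loss.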